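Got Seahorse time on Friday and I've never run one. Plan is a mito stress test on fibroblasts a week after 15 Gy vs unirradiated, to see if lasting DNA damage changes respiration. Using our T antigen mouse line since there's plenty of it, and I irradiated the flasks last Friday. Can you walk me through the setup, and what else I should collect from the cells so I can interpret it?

Check the flasks today, because T antigen cells often keep cycling after 15 Gy and become polyploid or die. If enough remain attached and viable, go ahead, keeping the controls subconfluent.

On Thursday, hydrate the cartridge overnight at 37°C without CO2. For a 96-well plate, try 10,000 and 20,000 controls and 5,000 and 10,000 of the larger irradiated cells, with at least six wells each and empty corners for background. Let them settle for an hour at room temperature.

On Friday, wash into XF DMEM, pH 7.4, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, and incubate for 45 to 60 minutes without CO2. Load the ports and calibrate meanwhile. Inject oligomycin to a final 1.5 µM, then FCCP, then rotenone and antimycin A to 0.5 µM each, taking three readings per stage. Compare 0.5, 1 and 2 µM FCCP in both groups, since their optima may differ.

Afterward, measure both cell number and protein, because bigger cells can respire more through size alone. From parallel wells, collect viability, EdU with DNA content, gamma-H2AX foci and mitochondrial mass (TOM20 or citrate synthase activity), and express respiration per mitochondrial mass as well as per cell. Save RNA for Cdkn1a (p21) and Mdm2 too. Severe, lasting damage can activate p53 despite T antigen, so check these before blaming unchanged respiration on inactive p53.

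Treat this as a pilot and repeat with independent irradiations. If your real interest is senescence, or you see no effect, confirm in primary fibroblasts.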